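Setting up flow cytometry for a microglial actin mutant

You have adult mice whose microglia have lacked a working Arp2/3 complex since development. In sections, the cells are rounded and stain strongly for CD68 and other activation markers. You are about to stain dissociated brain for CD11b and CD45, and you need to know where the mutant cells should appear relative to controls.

Look in the CD45-low band, across the whole CD11b axis. Expect one population near controls and another with much less CD11b. Reactive histology does not justify predicting a CD45 rise, because these cells can gain activation markers while staying CD45-low and losing identity markers. A standard CD11b-high gate can therefore miss many of them.

Gate live, single CD45-positive cells, exclude CD3, CD19, Ly6C and Ly6G, and locate CD11b background with a fluorescence-minus-one control. If two populations appear, gate both and report low/(low + high) per mouse. Evidence comes from one model, so measure both markers yourself.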